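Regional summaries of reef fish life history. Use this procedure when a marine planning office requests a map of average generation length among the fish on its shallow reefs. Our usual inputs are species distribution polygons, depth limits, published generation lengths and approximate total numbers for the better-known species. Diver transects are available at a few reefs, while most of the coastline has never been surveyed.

1. List species in each equal-area cell, excluding unsuitable depths to reduce false presences. Retain fish whose total numbers are unknown, since the calculation does not need them.
2. Take logs of generation length, because it is skewed.
3. Average those values with weight 1/S for each of the S species. This choice matters most. Total numbers divided by range area say little about any particular reef, so using them can introduce large errors. The plain average has little bias as long as local numbers are nearly unrelated to generation length.
4. Test that condition by correlating log abundance with the trait within each surveyed reef. It could fail if short-lived fish consistently outnumber the rest.
5. Reserve well-separated reefs for validation, because the approach has been supported in winter birds and needs checking in fish. Regress mapped values on Σnt/Σn, with n the count per unit effort and t the log trait.
6. Record R² and slope, since maps tend to understate contrasts. Use abundance weighting only where it improves this check on matching species sets.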